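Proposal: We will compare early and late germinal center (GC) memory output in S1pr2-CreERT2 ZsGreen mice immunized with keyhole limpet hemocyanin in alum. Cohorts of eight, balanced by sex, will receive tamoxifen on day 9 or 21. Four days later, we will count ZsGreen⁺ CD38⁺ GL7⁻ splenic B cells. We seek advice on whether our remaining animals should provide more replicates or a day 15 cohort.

Review: Either allocation assumes that one label identifies one lineage at every time point. When a second lineage shares the label, counts are inflated, and replication only makes the wrong number more precise. Mice designed for selective removal of brain microglia, for instance, also lose lung macrophages, which express the same two targeting genes.

Your second lineage would be activated B cells that become memory without a GC phase. This driver can label them at all three proposed times, and they may account for about half your count. You would overstate GC output, and could mistake a change in their numbers for a change in it. Other groups' findings are mixed, so establish the proportion in your colony.

Before fixing group sizes, pilot a division reporter by adding Vav-tTA and Col1a1-tetO-H2B-mCherry. Three days before each tamoxifen dose, inject 2 mg doxycycline and begin six days of 1 g/L in sweetened water. Score mCherry-low memory as predominantly GC-derived, with GC and follicular cells as internal references. Avoid substituting isotype gates, which sacrifice unswitched GC progeny, or bait, which can enrich contaminants. Then calculate replicates from the variance of the mCherry-low counts.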